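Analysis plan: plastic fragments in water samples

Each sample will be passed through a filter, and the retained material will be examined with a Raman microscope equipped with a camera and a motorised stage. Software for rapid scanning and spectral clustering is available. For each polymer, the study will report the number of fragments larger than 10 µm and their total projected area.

Totals taken straight from rapid, clustered maps would probably be too small, perhaps twofold in number and threefold in area, because faint spectra, chiefly at particle margins, receive no polymer label.

We will therefore obtain counts and dimensions from darkfield photographs, after validating the detection against manual markings. One spectrum of about 20 s, acquired near the middle of each particle, will establish its identity. Only confirmed plastics will enter the totals.

Since the shortfall is not reported consistently across laboratories, we will also map several fields and divide mapped area by confirmed optical area.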